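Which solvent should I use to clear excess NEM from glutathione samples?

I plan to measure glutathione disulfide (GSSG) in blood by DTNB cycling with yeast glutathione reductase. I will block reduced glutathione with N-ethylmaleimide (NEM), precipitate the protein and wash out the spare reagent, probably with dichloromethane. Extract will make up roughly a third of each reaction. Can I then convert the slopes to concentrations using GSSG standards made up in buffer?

Your concentrations could come out about twofold low. Under those conditions, dichloromethane extraction costs about half the cycling rate, and standards in plain buffer escape that loss. Chloroform costs somewhat more and ethyl acetate the most. Octanol preserves nearly all the rate, so use it as follows.

1. Dilute fresh blood tenfold in hypotonic buffer and immediately block with about 2 mM NEM for two minutes.
2. Add 5 µL of 60% trichloroacetic acid (TCA) per 150 µL and centrifuge. Perchloric, sulfosalicylic and metaphosphoric acids slow cycling much more, even after neutralization.
3. Shake about 150 µL of supernatant with 750 µL of octanol for two minutes, spin for 30 seconds and discard the upper layer. Do this three times in all. You need no evaporation step.
4. Add the aqueous layer to 350 µL of 0.2 M phosphate buffer, pH 7.4, with 5 µL of 2 M Tris base.
5. Assay against standards that have had the same treatment. Matching should correct for any slowing, although it cannot give back lost signal.

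As for why the solvent matters, the likeliest explanation is that some dissolves in the aqueous layer and inhibits the reductase. That has not been established. The solvents might instead leave behind different amounts of NEM or TCA, both of which slow the reaction. You do not have to settle this, because octanol works in either case.

The solvent ranking holds for neutralized GSSG standards, and the exact cost of the other solvents in acidic blood extracts is less certain. The octanol procedure itself agrees with HPLC in human blood.

An existing dichloromethane protocol could stay if it had identically processed standards, signal well above the blank and close to 100% recovery of GSSG spiked into real samples. Since you are starting fresh, choose octanol and extract your standards too.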